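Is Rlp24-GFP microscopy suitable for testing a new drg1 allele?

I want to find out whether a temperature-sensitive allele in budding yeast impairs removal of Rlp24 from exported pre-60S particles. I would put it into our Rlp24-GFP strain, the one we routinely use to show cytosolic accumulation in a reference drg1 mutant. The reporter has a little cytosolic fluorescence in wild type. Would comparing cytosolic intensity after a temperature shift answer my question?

Yes. What matters is whether your fusion is known to reveal retention, and its behaviour in your reference mutant settles that.

There is a setting where this sort of experiment fails. In Arabidopsis root meristems, RPL24C-YFP is roughly as bright in the cytosol as in the nucleolus, and it loses cytosolic signal when the proposed release machinery is knocked out. Plant workers therefore need another reporter. Your yeast fusion already accumulates in the cytosol when Drg1 is defective, and a little baseline fluorescence does not undo that.

I would run it this way.

1. Put the new allele into the reporter background and confirm the genotype. Include wild type and the reference mutant in every session.
2. Grow at least three independent cultures of each strain to early log phase at the permissive temperature.
3. Split each culture. Leave half where it is, and shift half to the restrictive temperature for the time you normally use.
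4. Image all samples promptly with the same illumination and exposure, avoiding saturation. Use a nuclear marker so that you can exclude nuclei from the measurement.
5. Measure mean cytosolic GFP per cell and subtract background. An untagged strain grown alongside lets you estimate autofluorescence.
6. Average the cells within each culture. Compare the new mutant with wild type at the same temperature, judging the difference against variation among cultures.
7. Confirm that the reference mutant gives its usual increase, which tells you that the shift and imaging worked that day.

If the new allele reproducibly raises cytosolic signal above shifted wild type, read that in the ordinary way, as retention consistent with impaired Rlp24 release. The unshifted halves will tell you whether the defect is also present at the permissive temperature. Keep your Rlp24-GFP strain and do the experiment as planned.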